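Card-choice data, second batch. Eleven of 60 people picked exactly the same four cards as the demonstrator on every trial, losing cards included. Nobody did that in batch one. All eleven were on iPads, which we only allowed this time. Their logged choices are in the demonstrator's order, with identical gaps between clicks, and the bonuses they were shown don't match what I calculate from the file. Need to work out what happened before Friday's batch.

Almost certainly, the demonstrator's clicks were saved as the participants' choices. People can't reproduce timings exactly, and the displayed bonuses probably reflect what they really picked.

Play a session on an iPad, deliberately choosing different cards, and inspect the file. Most likely the demo's simulated clicks get logged while real taps take a separate touch handler. Otherwise, look for a shared array that taps fail to overwrite. Use one pointer-event handler, store demo and participant events separately, and retest until choices and bonuses match. If that isn't done by Friday, block iPads, detecting touch support because Safari on iPad often reports itself as a Mac.

Exclude the eleven unless raw events preserve their taps, pay the bonuses shown, and recalculate everyone else's to catch partial corruption.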